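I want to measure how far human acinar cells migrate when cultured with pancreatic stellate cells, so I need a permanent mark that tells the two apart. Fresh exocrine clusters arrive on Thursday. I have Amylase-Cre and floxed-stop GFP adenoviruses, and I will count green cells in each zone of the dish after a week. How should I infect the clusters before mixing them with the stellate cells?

Acinar cells turn green only if their amylase promoter is still active once the vectors arrive, and at 37°C it fades rapidly. Cold preserves their differentiated state while allowing adenoviral transduction.

On Thursday, add each virus at 100 infectious units per cell in cold, serum-free medium, and leave the clusters overnight at 4°C. A few hours is unreliable. Wash, add the stellate cells in serum-containing medium, and culture at 37°C, allowing about five days for GFP. Expect up to roughly 30% labelling. Evidence is limited, so check against an aliquot infected warm overnight.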